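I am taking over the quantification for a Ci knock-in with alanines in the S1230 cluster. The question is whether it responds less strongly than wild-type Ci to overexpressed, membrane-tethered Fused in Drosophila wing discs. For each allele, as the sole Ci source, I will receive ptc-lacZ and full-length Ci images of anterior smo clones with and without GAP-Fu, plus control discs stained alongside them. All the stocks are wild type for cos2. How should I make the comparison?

Before trusting a weak response from a site mutant, I want to know what the clones lack. In clones without Cos2, GAP-Fu can stimulate wild-type Ci and leave an otherwise responsive variant unchanged or less active. My clones lack only smo. The scaffold is there, so that concern does not apply and the ordinary comparison will do.

I will measure ptc-lacZ inside the clones and divide by the anterior-posterior border signal of the control discs from the same experiment. For each allele, I will subtract the mean without GAP-Fu from the mean with it. Then I will compare the two increases, treating discs as replicates and giving a confidence interval for the difference. The full-length Ci channel will tell me whether a smaller increase comes with less protein.

If the mutant rises clearly less at similar Ci levels, I will conclude that the substitutions weaken its response to GAP-Fu. If the increases match, I will report no detectable defect in this assay. I can go ahead with the images as planned.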